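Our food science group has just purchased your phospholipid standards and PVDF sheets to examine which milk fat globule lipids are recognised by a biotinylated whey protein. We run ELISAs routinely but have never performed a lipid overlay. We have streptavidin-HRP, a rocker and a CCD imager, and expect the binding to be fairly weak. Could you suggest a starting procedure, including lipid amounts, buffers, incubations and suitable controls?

A lipid overlay runs much like an ELISA, but for weak binding, add the blocker and protein together. Blocking first can weaken or erase the signal, possibly by covering the lipid head groups. Start with generous loading and an overnight incubation.

1. Dissolve the standards in chloroform/methanol (2:1) in glass. With a glass syringe, spot 1 µL containing 0.1, 0.3, 1 and 3 nmol onto dry PVDF, then dry for an hour.
2. Prepare fresh 3% fatty-acid-free BSA in PBS containing 0.1% Tween-20 (PBST). Avoid milk, which contains biotin, whey proteins and competing lipids.
3. Mix in your protein at 5 µg/mL and put the dried sheet straight in, allowing time for it to soak. Avoid the usual methanol dip, which can remove lipids.
4. Rock overnight at 4°C.
5. Wash four times for 10 minutes in PBST.
6. Add streptavidin-HRP at about 1:10,000 in blocker for 45 minutes, then wash again.
7. Apply ECL substrate and collect exposures from 10 seconds to 10 minutes.

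Include a solvent spot, a sheet without whey protein and another probed with biotinylated BSA. Spot a little of your biotinylated protein to confirm detection. Biotinylated annexin V on phosphatidylserine, with 2 mM calcium throughout, makes a good positive control (use TBS here, as phosphate precipitates calcium). Blocking order may not matter for your protein, so compare a sheet pre-blocked for an hour, matching protein incubation and exposure.

If the signal is faint, spot more concentrated lipid first, then try detergent-free washes or 20 µg/mL protein, which risks background and false signals. If the PVDF wets unevenly, try nitrocellulose, comparing both blocking orders. Confirm hits with liposome binding or a lipid-coated plate ELISA, which also suits quantitative comparisons.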